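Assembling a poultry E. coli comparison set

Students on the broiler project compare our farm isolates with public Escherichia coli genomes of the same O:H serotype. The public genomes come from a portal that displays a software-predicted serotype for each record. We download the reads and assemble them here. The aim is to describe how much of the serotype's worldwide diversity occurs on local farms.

1. **Run the portal's typing program on our assemblies.** Record its version and settings. A stored prediction may not reproduce, even with the same software.

2. **Divide matching calls by genomes compared, and sort conflicts by antigen.** In Salmonella, several percent can differ, mostly toward one relative. Such a block would inflate our diversity estimate and make any second typer look faulty. The rate may not transfer to E. coli, so use your own count.

3. **Separate incomplete calls and suspected mixtures.** Neither establishes a different serotype.

4. **Build a tree of the contested genes.** Use fliC for H or the O-antigen cluster for O, adding confirmed references and undisputed genomes. This examines the difference directly.

5. **Cluster core allele profiles and gene content separately.** Never settle conflicts with a serotype borrowed from the nearest cgMLST match, because close relatives can carry different antigens.

6. **Exclude groups when rerun, tree and clusters all oppose the portal.** Analyse merely divergent groups both ways, since one serotype can span several lineages.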